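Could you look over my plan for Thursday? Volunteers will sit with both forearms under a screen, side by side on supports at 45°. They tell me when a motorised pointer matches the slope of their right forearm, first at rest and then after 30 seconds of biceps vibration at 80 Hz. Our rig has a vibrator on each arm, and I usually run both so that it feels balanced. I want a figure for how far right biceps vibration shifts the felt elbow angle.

Running both will make that figure about a fifth too small. With parallel forearms, left biceps vibration takes roughly 2–3° off the right arm's extension illusion, even though nobody is judging the left arm.

Turn the left forearm outward about 90° at the same elevation, which largely removes its influence, and leave its vibrator off. Subtract the vibrated pointer angle from the resting one, both measured above horizontal.

The evidence is limited, so check on your rig by randomising left vibration on and off in both postures. The gap should nearly close with the arm turned out.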